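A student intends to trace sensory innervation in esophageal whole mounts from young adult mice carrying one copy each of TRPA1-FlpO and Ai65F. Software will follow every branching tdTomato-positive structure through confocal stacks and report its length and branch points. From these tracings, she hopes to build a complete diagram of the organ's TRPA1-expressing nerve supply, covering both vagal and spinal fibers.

**1. What must she establish before the software traces anything?**

She must find out which red branches depend on Flp. Many esophageal blood vessels express tdTomato in Ai65F mice that have no driver, a pattern seen reliably in images although its extent is unmeasured. Software can follow those vessels as if they were nerves, inflating both length and branching.

She should image esophagi from single-copy reporter-only mice at her experimental settings, with wild-type tissue to reveal autofluorescence. Only labeling missing from the reporter-only mounts belongs to the driver. The control has done its job when shared vessels can be told apart from fibers seen only with Flp.

**2. Will the remaining fibers represent the whole TRPA1 supply?**

She should expect them to underrepresent the spinal part. This cross labels almost every neuron responsive to allyl isothiocyanate (AITC) in intact vagal ganglia, but only a small minority of responders in dorsal root ganglia. Red neurons are usually true responders in both.

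To check her animals, she should apply 100 µM AITC to each kind of ganglion, intact if feasible, and record from labeled and unlabeled neurons. Labeling is adequate when most red cells respond and few responders are dark.

**3. What should she do with the outcome?**

If many responders are dark, a second reporter will show whether Ai65F alone is responsible, though FLTG also labels these spinal neurons sparsely. She can then try homozygous TRPA1-FlpO. Whether that improves coverage remains open, so the AITC test must be repeated before empty territory means anything.

Vessels labeled only with Flp merit investigation. For vessels labeled in both groups, the comparison cannot settle expression, so she should exclude them from the nerve tracings and claim no vascular TRPA1 without independent evidence. Until spinal coverage passes the test, she should present the diagram as a partial map.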